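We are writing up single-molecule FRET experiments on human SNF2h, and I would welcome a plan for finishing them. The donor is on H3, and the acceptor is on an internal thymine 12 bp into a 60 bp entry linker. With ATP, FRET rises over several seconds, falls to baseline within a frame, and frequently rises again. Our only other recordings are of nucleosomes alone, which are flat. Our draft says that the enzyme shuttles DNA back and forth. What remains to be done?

Submitting now could present label-induced failures as shuttling. Your acceptor may hinder DNA entering the core, and repeated instant returns fit slipping back. Flat nucleosome-only traces also leave binding untested, although it can account for about half a rise and reset just as readily.

1. Begin with native-gel sliding of your imaging construct alongside unlabelled and exit-labelled nucleosomes, keeping linkers and conditions the same. Compare band positions and the product's share of total nucleosome intensity.
2. Add recordings with SNF2h alone and with a non-hydrolysable analogue. Within one H3 labelling class, remove blinking and bleaching, then ask how much ATP adds to peak height and reset frequency.
3. If your construct slides worse, write that DNA is drawn inward in possibly abortive attempts, and drop the shuttling claim. Follow productive movement with an exit dye, retaining the long entry linker.
4. Try another dye or attachment, looking for linked changes in sliding and resets.

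Obstruction has thin support and is not seen by every group, so test it for SNF2h. Normal sliding with ATP-dependent resets would leave your interpretation plausible.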